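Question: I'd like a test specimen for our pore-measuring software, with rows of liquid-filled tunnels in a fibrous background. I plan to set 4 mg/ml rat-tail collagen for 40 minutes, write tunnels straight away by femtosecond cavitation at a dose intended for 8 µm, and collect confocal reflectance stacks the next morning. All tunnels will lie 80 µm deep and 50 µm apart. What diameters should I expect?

Best answer: People will warn you that tunnels narrow with depth, but yours share one plane, so that won't spread the sizes.

What catches my eye is that you need a lasting record of a brief deformation, made in something barely gelled. When a bubble parts such a material, the gap can vanish along with the bubble. The likely explanation is that the network hasn't yet gained enough strength.

For your 40-minute collagen, that means you should expect closed tunnels, however convincing they look during writing. The gas lasts two hours or less, so the morning's stacks could show little to measure. If you entered 8 µm as the true diameter, you would fault the software for missing holes that aren't there.

Move your wait to before the writing. Collagen can be fully set and still too young for cavitation, while about 24 hours under buffer lets your formulation keep lumens of roughly 8 µm. Calibrate the dose at 80 µm depth in a gel of that age, write the rows, and let every bubble clear before imaging. Use hand-measured cross-sections as your reference values, and run a few tunnels between reservoirs so that 0.5 µm beads can confirm that they are open.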